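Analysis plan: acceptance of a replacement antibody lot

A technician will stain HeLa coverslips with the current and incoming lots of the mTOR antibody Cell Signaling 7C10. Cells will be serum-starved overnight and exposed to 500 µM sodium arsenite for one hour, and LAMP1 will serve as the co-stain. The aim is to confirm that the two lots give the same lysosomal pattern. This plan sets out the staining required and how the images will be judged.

Scope was considered first. In arsenite-treated HeLa cells, 7C10 shows late endosomes and lysosomes, while another mTOR antibody shows stress granules. That matters when a study asks where mTOR goes under stress or claims that granules lack it. The present check asks only whether two lots agree on the lysosomal pattern, which is the one 7C10 displays. No other mTOR antibody is required.

Sister coverslips will be treated together, fixed in 4% paraformaldehyde and permeabilized with 0.2% Triton X-100. Each will receive one lot of 7C10 plus the LAMP1 antibody, with matched incubations and the same secondaries. Images will be collected and displayed at identical settings.

The technician will choose fields in the LAMP1 channel and then compare the lots for overlap with LAMP1, staining of the clusters beside the nucleus, and background. The record will give both lot numbers and describe the result as lysosomal mTOR staining. If the incoming lot reproduces the pattern of the current one, it will be released for routine use.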